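A fluorescent dye assay is meant to reveal whether red light raises nitric oxide in retinal cells. The clear buffer used for it also sets their diet. With pyruvate the signal rises, and without fuel it does not, possibly because the response depends on respiration.

An avoidance assay asks whether fly larvae leave yeast containing Erwinia bacteria. They do on nutrient agar, but consistently stay on plain agar, where the bacteria are probably too poorly supplied to produce repellents. In neither assay would more replicates recover the missing response.

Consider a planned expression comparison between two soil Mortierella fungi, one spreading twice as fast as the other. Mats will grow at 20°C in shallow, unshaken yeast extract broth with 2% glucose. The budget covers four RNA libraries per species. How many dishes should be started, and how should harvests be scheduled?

Both decisions depend on whether the medium still sustains the cells when they are measured, since replication merely repeats a shared deficiency. Spent broth could act like the empty buffer or plain agar, making growth genes seem weakly expressed in the faster fungus. Here, however, the deficiency would develop over time.

In oomycete mats, half the free amino acids can be used by 20% coverage, and biomass accumulates even after they run out. Mortierella may behave similarly, so begin with a pilot spanning 10–80% coverage, assaying amino acids and sugar against uninoculated broth. Schedule each species separately, for when about half of the first nutrient to run out remains. Assay every harvested dish against a preset window, such as the untested but reasonable 40–70%. If each library needs two mats and half the dishes qualify, start at least sixteen per species.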